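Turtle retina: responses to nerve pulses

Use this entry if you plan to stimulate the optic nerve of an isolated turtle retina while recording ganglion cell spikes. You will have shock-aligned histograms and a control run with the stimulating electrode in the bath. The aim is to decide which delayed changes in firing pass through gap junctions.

Labeling every delayed change as coupling could overstate it. In some retinas, shock-evoked excitation survives a gap-junction blocker, so check in turtle.

1. Score any early excitation and later suppression separately, since their mechanisms can differ.
2. Record the same cells before and during 100 µM meclofenamic acid, because a silent bath control cannot establish a network origin.
3. Confirm uncoupling and continued antidromic and baseline firing, to exclude a failed block or failing cells.
4. Consider coupling for phases that disappear, and report survivors simply as effects of nerve stimulation.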